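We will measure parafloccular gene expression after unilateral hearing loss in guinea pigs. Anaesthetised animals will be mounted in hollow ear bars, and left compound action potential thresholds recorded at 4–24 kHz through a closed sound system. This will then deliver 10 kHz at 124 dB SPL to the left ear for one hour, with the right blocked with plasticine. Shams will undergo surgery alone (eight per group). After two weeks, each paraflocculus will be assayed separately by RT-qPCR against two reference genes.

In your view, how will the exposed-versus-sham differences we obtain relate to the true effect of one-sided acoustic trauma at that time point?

A closed sound system delivers the tone through the hollow ear bar into the small volume of one ear canal. The 124 dB level exists at that eardrum, and sound can reach the other cochlea only by leaking around the head or passing through bone. The seal and the plasticine both reduce the airborne route, while sound in air couples poorly into the skull.

Could enough cross over to make the injury bilateral? Attenuation between the ears with this arrangement should be roughly 40–60 dB at 10 kHz, leaving the equivalent of about 65–85 dB on the right. Lasting damage from a single hour generally requires levels around 100 dB or more. Even the upper estimate is some thirtyfold lower in energy than that. The right cochlea will be stimulated during exposure, but any temporary effect should be gone long before tissue is collected two weeks later, so the lesion can be treated as one-sided.

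The shams share the anaesthesia, surgery and recovery period, which allows those effects to be subtracted. Assaying the paraflocculi separately also prevents a change on one side from being diluted by the other. Each should be compared with the same side in shams. Because central auditory pathways cross the midline, a change in the right paraflocculus could be a real consequence of left cochlear damage and would not imply injury to the right ear.

The exposed-versus-sham differences should therefore be fair estimates of the true effect of one-sided acoustic trauma on these transcripts at two weeks, in both direction and size, within the ordinary sampling and RT-qPCR error of eight animals per group.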